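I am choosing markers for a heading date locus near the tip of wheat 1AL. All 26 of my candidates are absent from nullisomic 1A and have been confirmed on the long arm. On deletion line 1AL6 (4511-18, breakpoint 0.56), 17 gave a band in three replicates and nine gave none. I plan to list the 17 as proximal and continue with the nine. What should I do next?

Keep those 17 as "1AL, bin unresolved". PCR detects sequence anywhere in the genome, and 1AL6 retains some markers from the distal 0.61–1.00 bin, which replication cannot expose. The evidence is limited, so check your own stock: score everything on 1AL1 (0.17) and 1AL3 (0.61), alongside several known distal markers. Losses should nest, with anything missing from a longer arm also missing from shorter ones. Bands in both lines mean centromere–0.17, a band in 1AL3 alone means 0.17–0.61, and no band in either means 0.61–1.00. Your nine negatives remain good distal candidates.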